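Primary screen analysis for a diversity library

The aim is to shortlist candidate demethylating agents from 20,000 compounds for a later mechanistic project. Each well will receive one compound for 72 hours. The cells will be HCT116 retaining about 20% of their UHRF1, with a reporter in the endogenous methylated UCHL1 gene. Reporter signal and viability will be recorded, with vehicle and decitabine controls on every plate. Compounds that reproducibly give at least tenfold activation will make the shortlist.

A simple activation cutoff suits this screen. Histone-directed compounds become a concern in HCT116 cells with scarce, truncated DNMT1, where EZH2, EED or class I HDAC inhibitors alone can push a methylated SFRP1 reporter up roughly tenfold or more without demethylation. They also act on the UCHL1 reporter when combined with a DNMT1 or UHRF1 inhibitor. This design uses single compounds in UHRF1-hypomorphic cells, where methylated genes largely resist those drugs, and so it is already a workable way to search more selectively for demethylating agents.

Plates will be accepted when their decitabine and vehicle controls separate clearly. For each well, the background-subtracted signal will be normalized to viability and divided by the plate's median normalized vehicle signal. Wells with too few living cells for a reliable ratio will be excluded. Compounds reaching tenfold will be repeated under the same conditions.

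Those that reach it again will be ranked by mean activation and passed to the mechanistic project as candidate demethylating agents.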